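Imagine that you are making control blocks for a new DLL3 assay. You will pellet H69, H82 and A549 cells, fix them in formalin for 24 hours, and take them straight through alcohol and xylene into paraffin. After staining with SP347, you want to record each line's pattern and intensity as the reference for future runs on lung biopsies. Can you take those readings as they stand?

You may remember that cell blocks can mislead us after a day or two in the decalcifier TDE30. Real DLL3 staining fades, and false membrane staining can appear, although we have only a descriptive observation in A549 for that second effect. So look at the route these pellets will take: formalin, alcohol, xylene, paraffin. There is no decalcification anywhere in it, and the presence of A549 doesn't create the problem by itself. Run your ordinary staining controls, read the three lines normally, and use those readings as your reference.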